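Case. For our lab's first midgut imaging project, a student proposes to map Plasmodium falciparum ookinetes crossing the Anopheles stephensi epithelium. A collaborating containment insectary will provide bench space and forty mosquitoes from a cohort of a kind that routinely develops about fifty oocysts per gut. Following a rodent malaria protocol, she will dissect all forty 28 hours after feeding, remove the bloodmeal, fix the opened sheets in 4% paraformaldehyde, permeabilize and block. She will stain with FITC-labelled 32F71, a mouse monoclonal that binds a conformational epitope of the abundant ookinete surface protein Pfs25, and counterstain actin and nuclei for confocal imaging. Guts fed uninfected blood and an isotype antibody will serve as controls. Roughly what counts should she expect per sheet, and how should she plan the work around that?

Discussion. Fifty oocysts means that at least fifty ookinetes eventually cross a typical gut, so my first thought is to expect dozens per sheet. But oocysts are a cumulative total, and she will see only parasites that have arrived, stayed attached and still bind her antibody. The rodent protocol grew up around heavy infections and labels known to tolerate fixation. How much of that carries over?

Could 28 hours miss invasion? As I know falciparum, crossing is under way around then, although it is spread over many hours. That lowers the number caught inside the epithelium, but Pfs25 persists on young oocysts, so earlier arrivals should still count. Could removing the bloodmeal lose them? It will discard many luminal parasites, but should spare those lodged in tissue. Neither gives me a reason to expect blank sheets.

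The antibody is harder to dismiss. Abundant protein is no help if its epitope is altered. Pfs25 is held in shape by disulfides, which paraformaldehyde does not reduce, but crosslinking can still modify or mask a folded binding surface. I know 32F71 as a stain for live parasites, and nothing here establishes that it works after this treatment. Directly coupled FITC also gives no amplification against an autofluorescent gut. Both controls are supposed to be blank, so neither would expose a failed stain, and all forty guts would already be fixed.

With working staining, I would guess ten to thirty parasites per sheet, varying widely, with only a few in mid-crossing. As written, though, I see a substantial risk of almost none being visible. I cannot tell whether the epitope survives, and she can find out within hours.

I would have her dissect about five mosquitoes at 20 to 22 hours and split their bloodmeal ookinetes, staining half live and half after the full protocol. If both are bright, she proceeds at 28 hours. If only the live ones are, she should stain the remaining opened sheets unfixed within containment, then wash and fix, accepting that intracellular parasites may be undercounted.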